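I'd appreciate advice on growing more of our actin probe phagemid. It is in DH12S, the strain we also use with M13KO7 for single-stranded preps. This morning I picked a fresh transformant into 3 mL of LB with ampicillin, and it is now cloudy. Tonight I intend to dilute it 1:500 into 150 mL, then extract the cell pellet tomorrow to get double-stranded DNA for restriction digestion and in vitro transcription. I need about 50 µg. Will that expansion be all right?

Yes, expand it as you normally would. The time to worry is when you are collecting single-stranded DNA from particles secreted by M13KO7-infected DH12S. That harvest reflects how many cells were infected at the outset, so you infect the final volume near OD600 0.6. Infecting at 0.05–0.1 gives a fraction as much, additional helper doesn't recover it, and later dilution may lose everything. Findings on this are inconsistent across labs, so test diluted against undiluted cultures on a gel when you next make ssDNA.

You are extracting double-stranded DNA from uninfected cells. Your phagemid replicates as an ordinary plasmid and passes to daughter cells under selection, so growth does multiply your product.

Put 0.3 mL of starter into 150 mL of LB with ampicillin, and shake it in a roomy flask at 37 °C for 12–16 hours. Pellet the cells and follow your plasmid kit's instructions, staying within its culture limit. Measure the concentration and run a diagnostic digest before linearizing the DNA for transcription.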